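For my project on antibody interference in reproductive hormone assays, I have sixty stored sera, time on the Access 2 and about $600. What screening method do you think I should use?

I'd screen with polyethylene glycol (PEG) precipitation, then use heterophile blocking tubes on the outliers. PEG costs pennies per sample and picks up both hormone-antibody complexes and many antibodies against assay reagents, whereas blocking all sixty could swallow most of your budget.

Make 25% w/v PEG 6000 in PBS. Mix 200 µL with 200 µL of serum, vortex, leave for 10 minutes at room temperature and spin at about 10,000 g for 5 minutes. Run the supernatant alongside the same serum diluted with an equal volume of PBS. Recovery is the PEG result divided by the PBS result, times 100, with no dilution correction needed. Check that these volumes cover your tests plus the cup's dead volume.

Start with prolactin, where you're likeliest to find positives. Conventionally, recovery below 40% suggests macroprolactin and 40 to 60% is borderline. PEG can bias Access results and precipitates some free hormone, so set your own limits for each analyte from the bulk of your samples, especially if you add LH or FSH. Recoveries near the detection limit won't mean much.

Allow about 150 tests per hormone, including calibration, controls and repeats. If the $600 must also buy assay reagent, get a quote first and plan on one hormone. Otherwise, spend roughly $75 on PEG and consumables and the rest on confirmation.

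Repeat each outlier, then try a blocking tube and dilutions of 1:2, 1:4 and 1:8. A clear fall after blocking supports heterophile interference, while macroprolactin usually dilutes linearly and ignores blockers. Don't count a rise as a positive on its own. On Access LH, the tubes can falsely raise some samples severalfold, possibly because their mouse antibodies bind the assay's anti-mouse particles. Check each assay's insert for anti-mouse components, and try any blocker on several unaffected sera first. Send unresolved samples to another manufacturer's platform, including treated and untreated aliquots of any that rose. If your interest is specifically heterophile antibodies, screen with bulk blocking reagent instead, after the same checks. For estradiol or testosterone, comparison with LC-MS/MS is better, because PEG also disturbs protein-bound steroid.

Pilot on five spare sera, aliquot yours at the first thaw, and ask a clinical lab for a known positive. Sixty unselected sera may contain only one or two positives, or none.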